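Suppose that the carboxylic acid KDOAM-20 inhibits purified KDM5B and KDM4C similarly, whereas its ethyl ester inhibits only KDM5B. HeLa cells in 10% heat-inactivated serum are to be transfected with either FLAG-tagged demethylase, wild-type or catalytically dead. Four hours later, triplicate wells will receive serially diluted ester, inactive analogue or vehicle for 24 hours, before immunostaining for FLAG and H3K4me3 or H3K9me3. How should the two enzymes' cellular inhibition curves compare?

I first need to ask which molecule reaches the enzymes. The purified assay tests intact ester, but here it spends 24 hours with serum and living cells. Heat inactivation is aimed at complement and does not reliably eliminate serum esterase activity, and it does nothing to the esterases inside HeLa cells. Hydrolysis gives KDOAM-20, which inhibits both enzymes.

Would enough form to matter? Acid released in the medium should enter poorly, mainly costing potency. Acid released inside cells should tend to stay there, being charged, and can accumulate as more ester enters. This is how ethyl esters ordinarily work as prodrugs. Selectivity would survive only if intracellular acid stayed below the level that inhibits KDM4C, which seems unlikely over a day at effective doses. Neither the inactive analogue nor the dead enzymes would identify this conversion.

I also wonder whether residual transfection reagent could increase uptake. It might, but it should affect both sets of wells similarly and would not preserve selectivity.

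I therefore expect both enzymes to be inhibited, with H3K4me3 recovering in KDM5B-expressing cells and H3K9me3 recovering in KDM4C-expressing cells, each towards its dead-enzyme control over broadly similar doses. Remaining ester could favour KDM5B somewhat, and expression levels, mark turnover and 2-oxoglutarate competition could offset the midpoints, but the ester's biochemical selectivity should be largely lost. I would measure ester and acid in washed cells by LC-MS, quenching esterases during extraction, and interpret the curves as those of a KDOAM-20 prodrug.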